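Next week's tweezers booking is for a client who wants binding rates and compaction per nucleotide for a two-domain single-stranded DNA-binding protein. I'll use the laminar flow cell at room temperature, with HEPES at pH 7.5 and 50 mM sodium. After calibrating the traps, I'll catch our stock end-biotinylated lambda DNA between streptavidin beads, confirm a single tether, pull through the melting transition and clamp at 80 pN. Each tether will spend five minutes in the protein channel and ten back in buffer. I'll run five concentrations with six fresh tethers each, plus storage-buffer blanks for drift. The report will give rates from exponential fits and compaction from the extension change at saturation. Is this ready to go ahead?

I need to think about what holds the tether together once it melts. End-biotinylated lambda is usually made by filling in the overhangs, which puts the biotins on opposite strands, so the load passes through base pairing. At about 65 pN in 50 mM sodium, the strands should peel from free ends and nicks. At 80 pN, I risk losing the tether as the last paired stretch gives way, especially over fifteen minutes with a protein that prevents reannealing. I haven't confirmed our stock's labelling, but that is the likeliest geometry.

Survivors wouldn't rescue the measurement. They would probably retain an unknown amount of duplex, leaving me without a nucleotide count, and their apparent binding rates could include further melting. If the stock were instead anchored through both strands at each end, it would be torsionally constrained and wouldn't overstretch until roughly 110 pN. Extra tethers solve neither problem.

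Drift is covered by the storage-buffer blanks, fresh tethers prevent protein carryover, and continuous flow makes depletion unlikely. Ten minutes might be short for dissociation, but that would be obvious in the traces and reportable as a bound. That leaves the meaning of the extension change. The clamp fixes the total force, but does it fix the force on each strand? It does so only while the same strand carries everything. In a surviving tether the peeled complement is still close by, and a two-domain protein might tie it into the load path. Two strands at 40 pN each are shorter than one at 80 pN, by about 0.05 nm per nucleotide using ordinary single-strand elastic parameters. Any shortening up to that size could thus reflect partial or complete load sharing. I can't say that it will happen, but these traces could not distinguish it from compaction.

This isn't ready with the current stock. I'll prepare lambda with both biotins on one strand and melt off the other under flow, confirming that each bare tether fits the single-stranded curve. I'll run the planned concentrations and blanks on that construct at about 15 pN, where tension suppresses wrapping less, and quote that force with the results.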